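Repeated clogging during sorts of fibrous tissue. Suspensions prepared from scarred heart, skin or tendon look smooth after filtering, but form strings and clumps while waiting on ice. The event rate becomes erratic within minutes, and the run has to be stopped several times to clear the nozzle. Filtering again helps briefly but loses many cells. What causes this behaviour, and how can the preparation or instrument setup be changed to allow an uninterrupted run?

The likeliest cause is DNA released from dying cells, which forms sticky strings that trap cells and collagen fragments. Cells keep dying after a harsh digest, so the strings return after every filtration. Residual matrix and calcium-dependent adhesion are the next suspects.

To tell them apart, give a stringy aliquot DNase I with magnesium for ten minutes at room temperature. Clearing points to DNA, surviving fibres under the microscope indicate matrix, and clusters that disperse in EDTA indicate adhesion.

For the next run, I would make these changes:

1. Treat the washed digest with 100 µg/mL DNase I in HBSS containing 5 mM magnesium chloride and calcium for 15 minutes at room temperature. Keep 25 to 50 µg/mL in the sort buffer with magnesium and 1% BSA, although it works slowly on ice. Leave out EDTA, which inhibits it. If adhesion is the problem, wash after DNase treatment and use calcium-free buffer with 2 mM EDTA instead.

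2. Reduce cell death by collecting released cells into cold medium with serum every 15 to 20 minutes and digesting only the remaining pieces. Spin at about 300 g and loosen pellets before adding buffer.

3. Remove matrix by letting fragments settle, then straining through 100 and 40 µm mesh without forcing material through. Add a density-based debris removal step if fibres persist.

4. Dilute to 2 to 5 million cells per mL and pass small aliquots through a prewetted 35 µm strainer just before loading. Rinse the mesh to recover cells, and stagger preparations to shorten the wait.

5. Use a 100 µm nozzle at about 20 psi, or 130 µm for large cells, with cooling, gentle agitation and a low flow rate. Backflush between tubes, since a viability gate cannot stop dead cells from clogging.

If blockages continue, deplete dead cells or enrich your population magnetically first. Intact adult cardiomyocytes need a large-particle sorter, or sorted nuclei if the readout allows.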